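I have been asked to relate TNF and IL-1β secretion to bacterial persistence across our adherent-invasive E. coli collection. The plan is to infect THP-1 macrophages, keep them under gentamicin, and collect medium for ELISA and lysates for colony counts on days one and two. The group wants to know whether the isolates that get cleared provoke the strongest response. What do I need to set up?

I need to count what leaves the cells before I label anything cleared. Certain adherent-invasive isolates emerge viable from dying THP-1 cells without denting the overall metabolic signal. Gentamicin would erase them, and I could end up linking cytokines to "clearance" that includes escape.

I'll save the ELISA medium first, rinse twice with PBS, and plate the last rinse for carryover. After 2 h in 1 mL of RPMI without antibiotic, I'll pellet and plate the supernatant's bacteria and plate the matching 1% Triton lysate. Release is the supernatant count over their sum. My sampling must cover the fastest drop, and I'll inspect the monolayers too.

Each isolate also needs a growth check, and there will be too few bacteria for OD. I'll draw spare-well supernatant at 20 min, gently spin away macrophages, and compare colonies immediately and after 2 h at 37 °C. An increase means trying a 20 min collection and verifying that I still detect release.

I'll plot cytokines against lysate survival and release separately, and keep high releasers out of the cleared group.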